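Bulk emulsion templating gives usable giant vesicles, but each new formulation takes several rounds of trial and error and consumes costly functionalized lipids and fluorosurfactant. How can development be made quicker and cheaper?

Scale down and screen in parallel with cheap lipids, using a stand-in of similar charge for the functionalized one. Vortex 10 µL of aqueous phase with 20 µL of oil, keeping tubes and mixing consistent.

For charge-mediated assembly, start near 1.5 mM lipid and 1.4 wt% PEG fluorosurfactant, and cross 5, 10 and 20 mM magnesium with 2.5, 5 and 10 mM Krytox. Include a known working recipe.

Image before release. A smooth fluorescent ring is promising, a filled droplet suggests weak recruitment, and clumps suggest excess magnesium. Release only the best few, count intact vesicles, then confirm with the real lipid at full scale. Fusion and release may enrich DOPG over DOPC, so if ratios matter, measure each lipid's retention by LC-MS in a pilot, adjust the feed and recheck.

Where possible, add costly ligands afterwards by post-insertion or click coupling. Log results by surfactant lot so each formulation starts from its nearest success.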